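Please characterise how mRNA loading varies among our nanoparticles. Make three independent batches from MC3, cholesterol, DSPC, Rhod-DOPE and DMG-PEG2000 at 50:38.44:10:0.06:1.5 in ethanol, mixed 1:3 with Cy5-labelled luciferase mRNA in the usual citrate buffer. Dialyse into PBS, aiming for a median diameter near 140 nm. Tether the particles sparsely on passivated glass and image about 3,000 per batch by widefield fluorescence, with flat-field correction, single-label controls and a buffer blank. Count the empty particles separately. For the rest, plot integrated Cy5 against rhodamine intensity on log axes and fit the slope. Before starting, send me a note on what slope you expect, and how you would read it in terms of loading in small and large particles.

If mRNA and rhodamine both scale with particle volume, I should get a slope near one. However, Rhod-DOPE is a phospholipid and may favour the surface. If its signal follows area, the same uniform loading gives a slope of 1.5. I lean towards the lower value, since each particle should inherit dye roughly in proportion to its lipid, but I cannot be sure how it redistributes during dialysis.

A 140 nm particle holds around a million lipids, hence about 600 rhodamines. That is enough to keep counting noise small and dilute enough to make serious self-quenching unlikely. Sparse tethering limits overlapping spots, and flat-field correction handles uneven illumination.

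The single-label controls leave a gap, though. They measure bleed-through, but their rhodamine has no Cy5 beside it. A loaded particle may hold tens of transcripts and a thousand or more Cy5 dyes, placing many rhodamines within energy-transfer range. Loading would then dim the very signal I use for size. Uniform dimming would only shift the line, but densely loaded particles would move furthest left and look like small ones rich in cargo. That could distort the slope and make empty particles seem larger than equally sized loaded ones. The extent depends on where the dyes sit, and removing the acceptor from the same particles would reveal it.

My note will predict a slope of about one, plausibly up to 1.5. I will record both channels, bleach Cy5 with red light, and fit the original Cy5 intensity against rhodamine measured afterwards, putting the single-label controls through the same sequence to catch rhodamine loss or Cy5 photoproducts. A slope clearly below one in all three batches will suggest that small particles carry more mRNA per unit lipid, and one above 1.5 that large particles do. Anything between remains compatible with equal loading density.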